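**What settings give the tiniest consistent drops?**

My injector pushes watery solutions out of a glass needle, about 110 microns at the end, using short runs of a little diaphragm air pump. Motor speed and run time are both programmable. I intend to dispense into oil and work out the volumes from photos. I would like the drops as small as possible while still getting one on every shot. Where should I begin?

**Best answer**

Run the motor flat out and keep the pulse brief. You should bottom out around 25 nL at 10 ms or less. Slowing the motor is tempting, but you then have to lengthen the pulse to get dependable ejection, and your smallest drop ends up about twice the volume.

Try 10 ms first. Photograph a batch next to a scale and use V = πd³/6, where d is the diameter, skipping broken or misshapen drops. Then change only the run time until you know where ejection stops being stable. Too short fails at any speed. Long pulses at full speed may misbehave as well, although there is little evidence on that, so check the upper end yourself.

Those numbers belong to one pump design, so repeat the exercise at a slower speed with your own needle and liquid. Don't expect better consistency there, as the standard deviation stays around 15%.

Fit volume against time over the stable range and test a fresh batch. If full speed wins on size, keep its shortest stable pulse. If it doesn't, pick whichever hits your dose with less scatter.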